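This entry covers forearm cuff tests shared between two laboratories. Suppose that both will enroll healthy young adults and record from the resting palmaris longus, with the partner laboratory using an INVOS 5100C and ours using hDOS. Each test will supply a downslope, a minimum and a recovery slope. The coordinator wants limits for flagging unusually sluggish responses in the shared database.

Most people would first apply one set of published limits everywhere. INVOS limits would make normal hDOS responses look sluggish, since hDOS rates are roughly half as large, or smaller.

1. Obtain references for each instrument, probe geometry and muscle, because thresholds don't transfer between these devices.
2. Pilot borrowed values in a few volunteers, occluding for 3 minutes at 50 mmHg above systolic. This exposes large mismatches without explaining them.
3. Keep values agreeing within the scatter between volunteers, and otherwise use local ones.
4. Flag each recording against its own setup's limits.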